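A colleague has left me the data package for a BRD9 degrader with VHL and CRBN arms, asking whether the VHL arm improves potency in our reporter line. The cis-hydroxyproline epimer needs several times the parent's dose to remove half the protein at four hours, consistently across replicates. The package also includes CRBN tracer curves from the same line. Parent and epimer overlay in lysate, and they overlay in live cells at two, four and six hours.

The live-cell tracer curves match on both sides of the degradation time point, and the lysate curves match too. That tells me the compounds bind CRBN equally well and are about equally available to it inside these cells. Their IC50(live)/IC50(lysed) ratios are the same.

My worry with a two-ligase molecule would be an epimer that reaches a higher internal concentration. Its working CRBN arm would then compensate for the disabled one, shrinking or even reversing the potency gap, and I would need the parent in wild-type and VHL-knockout cells to see what VHL was doing. This pair shows no such imbalance over the period that matters, so I can read the analog comparison in the normal way.

I will fit both dose-response curves, divide the epimer's DC50 by the parent's, and give that ratio with its confidence interval and each compound's maximal degradation. My reply will say that a functional VHL arm improves potency severalfold at four hours in this line. I see no need to request more experiments for that answer.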